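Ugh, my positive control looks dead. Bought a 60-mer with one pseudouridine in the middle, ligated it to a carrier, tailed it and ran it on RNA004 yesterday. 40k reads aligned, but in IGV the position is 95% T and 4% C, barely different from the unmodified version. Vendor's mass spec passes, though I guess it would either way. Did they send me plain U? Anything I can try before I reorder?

Your oligo may well be fine. RNA004 basecallers often read pseudouridine as T, even at a fully modified site, so 4% C doesn't show that it's missing. This doesn't hold for every sequence or basecaller, so check the modification calls directly. You're right about the mass spec, since U and pseudouridine have the same mass.

Rebasecall the POD5 files for both oligos with Dorado's sup model and matching pseU model. Keep the MM and ML tags through alignment, run modkit pileup, and compare the modified fraction at that position, without counting C calls as modified. You can also colour by base modification in IGV. A high fraction against a low one in the unmodified version clears the vendor, and it needn't reach 100%. Check that you're on the right base of the ligated reference, and if the oligos shared a run, that you can really tell their reads apart.

If both look unmodified, the model may be poor in that context. Overlay the current and dwell times with Remora or Uncalled4, looking several bases either side. A clear shift is good evidence that the modification is there.

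If the signals match too, ask the vendor for the synthesis record and test leftover oligo by nucleoside digestion and LC-MS, which separates the two by retention time and fragmentation. CMC primer extension also works. I'd only request a remake if one of those points to plain U.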